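A binding reagent finds only those molecules whose recognition site is open to it. In brain tissue where alpha-synuclein is aggregating, for example, one antibody can report empty nerve terminals while another, directed at a distant part of the protein, shows that much remains. Aggregation possibly conceals the first site.

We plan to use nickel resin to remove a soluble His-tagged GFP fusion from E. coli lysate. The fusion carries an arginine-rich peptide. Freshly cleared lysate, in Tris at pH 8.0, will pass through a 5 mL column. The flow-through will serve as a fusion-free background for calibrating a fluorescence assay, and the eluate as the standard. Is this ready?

The resin stands where the first antibody does, and the tag is its only site. Cationic fusions often pass through, possibly because that tag is masked. Our blank would then contain fusion, and subtracting it would make every sample read low. A second probe can expose this problem, but removing the protein requires better capture.

1. Before clarifying, bring the lysate to 0.2% sarkosyl and mix gently for 15–18 hours at room temperature. This can greatly improve binding while preserving the fold.
2. Centrifuge, filter and load. Collect the flow-through, wash, and elute with imidazole buffer containing 0.2% sarkosyl.
3. Dialyse both fractions, and verify the standard's brightness.
4. Blot the flow-through with anti-GFP. Complete removal is not assured, so accept it as a blank only if residual fusion is negligible.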